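When an assay needs a second event in order to report the first, anything that stops after the first is scored as nothing. I met this twice in today's reading.

Yeast geneticists locate a protein on DNA by tethering a nuclease to it and finding the cuts. With too short a tether, cutting can vanish, probably because the nuclease cannot reach. The protein could be sitting in its usual places and leave no record.

Gene editors sometimes judge the bystander damage done by RNA-cutting Cas13d enzymes by looking for broken ribosomal RNA. Yet one enzyme disturbs many genes and leaves that RNA whole, possibly because it prefers other substrates. Like the mapping method, this test demands something beyond the activity being sought.

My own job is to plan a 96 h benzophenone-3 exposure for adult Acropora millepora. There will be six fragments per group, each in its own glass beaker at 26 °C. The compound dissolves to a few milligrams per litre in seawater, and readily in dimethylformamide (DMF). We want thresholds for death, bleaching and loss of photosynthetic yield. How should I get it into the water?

I would ordinarily use DMF and trust a normal solvent control. But stress, like DNA binding, would be recorded only if something further followed. Bleaching, lost yield and death are my cuts and broken RNA. Without them I would call the solvent harmless, and might publish thresholds from corals that were already stressed.

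That gap exists in Montipora digitata, for unknown reasons. DMF can make it eject its digestive threads, the mesenterial filaments, below the customary 100 µL/L limit, while the standard endpoints show nothing at fifteen times the limit. For Acropora this is only a suspicion, but an easy one to sidestep.

I'll stir excess compound in seawater, in glass, for at least 48 h at 26 °C, let it settle for an hour, and pipette off the central 80% to dilute. I'll renew at 48 h and measure fresh and aged concentrations. If DMF proves necessary, I'll aim for 6 µL/L or less and compare filament ejection in solvent and seawater controls.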